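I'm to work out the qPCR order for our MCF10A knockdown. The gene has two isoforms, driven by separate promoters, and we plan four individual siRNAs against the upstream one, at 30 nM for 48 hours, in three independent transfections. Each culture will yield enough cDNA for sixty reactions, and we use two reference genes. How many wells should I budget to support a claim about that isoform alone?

Running out of material would be the usual fear, but sixty reactions per culture is ample.

What makes me pause is "alone". It asserts that a related quantity stays put while I change its partner. In a regulated system, aiming accurately can't guarantee that, because effects can travel indirectly.

The quantity I'd be taking on trust is the downstream isoform, and its own promoter doesn't protect it. Siblings often rise with one siRNA and fall with another, reproducibly, though generally less than the target moves. Compensation is one unproven explanation. If I budget for the target only, I could credit its loss with a phenotype that comes from extra sibling. Nor can one siRNA stand in for the other three.

So every sample gets five assays: upstream, downstream, shared region and both references. Each round has seven samples, namely four siRNAs, a pool against both isoforms, a non-targeting control and an independent control transfection for noise. With technical triplicates, that is 105 wells a round and 315 overall, plus blanks.

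I'll order for that, and give the results sheet columns for target, sibling and their ratio, each relative to control, with a separate row for every siRNA.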